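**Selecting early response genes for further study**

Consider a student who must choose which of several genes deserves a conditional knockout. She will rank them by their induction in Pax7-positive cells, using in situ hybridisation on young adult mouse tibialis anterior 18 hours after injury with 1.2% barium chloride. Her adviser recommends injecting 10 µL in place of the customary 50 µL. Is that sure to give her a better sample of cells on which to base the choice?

With 50 µL, she would rank her genes in a severely depleted population, because far fewer satellite cells are detectable at 18 hours after that injection. The muscle gives little warning later, since proliferation after the two volumes is similar by day four.

So yes, 10 µL retains more cells in this muscle at this age and time. Whether fluid volume or barium dose drives the additional loss is unsettled, but the advice holds either way because it cuts both fivefold. It does not preserve the whole population. About half the count is still lost, and her ranking will describe the cells that remain.

She should inject 10 µL of the 1.2% solution, made in sterile demineralised water, and include uninjured controls. Sections from several levels will show any spared patches, where unactivated cells could dilute the apparent induction. Poor coverage calls first for better needle placement. She should score the two kinds of region separately, record absolute cell counts beside percentages, and choose her gene from the results in damaged tissue.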